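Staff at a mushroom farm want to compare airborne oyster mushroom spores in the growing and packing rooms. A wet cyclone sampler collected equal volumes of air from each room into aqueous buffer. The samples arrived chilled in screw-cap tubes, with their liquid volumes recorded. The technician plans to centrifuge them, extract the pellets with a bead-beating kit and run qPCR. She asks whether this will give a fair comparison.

Her plan is sound, as following the spores shows. Measured copies equal spores collected × fraction delivered to the bead tube × copies recovered per delivered spore.

Those last two terms become a worry when spores are caught on adhesive film. Soaking them off in acetone or ethanol and extracting the dried residue can then abolish the signal, so a film with durable glue is beaten along with its catch. Here the cyclone put the spores straight into buffer. There is no glue to hold them or to dissolve, and pelleting should deliver most of them to extraction.

She should therefore spin each sample, remove the liquid without disturbing the pellet, resuspend in lysis buffer and transfer everything to a bead tube. She then beats and purifies as usual, including a buffer blank and a known spore suspension.

With the standard curve Cq = m × log10(copies) + b, each extract holds 10^((Cq − b)/m) × elution volume / template volume copies. Dividing by the air volume gives copies per cubic metre for comparing the rooms.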